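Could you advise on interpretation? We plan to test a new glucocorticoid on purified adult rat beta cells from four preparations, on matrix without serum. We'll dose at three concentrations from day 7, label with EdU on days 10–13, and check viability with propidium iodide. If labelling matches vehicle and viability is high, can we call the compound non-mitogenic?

Look at the week before anything is added. A holding period is itself a treatment, and its effects can last into the measurement. Mice of one common strain, housed alone from a day before watching others learn to fear a tone, later learn that fear less well than group-housed observers. The cause is unknown, but an apparently preparatory step changes the score.

Your untreated week occupies that position. It could flatten the response at every concentration, and you might discard a working compound.

Specifically, these cells can lose their proliferative response to glucocorticoids by day 6 while remaining viable, for reasons also unexplained. Your result would have to read, "No increase when started on day 7; inconclusive because cells may have lost responsiveness."

Dose from day 1, or day 3 at the latest, and include 1 µM methylprednisolone as a positive control. Early, sustained exposure keeps recruiting cells for two weeks, so retain your labelling dates and renew medium and compounds every three days until day 13.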